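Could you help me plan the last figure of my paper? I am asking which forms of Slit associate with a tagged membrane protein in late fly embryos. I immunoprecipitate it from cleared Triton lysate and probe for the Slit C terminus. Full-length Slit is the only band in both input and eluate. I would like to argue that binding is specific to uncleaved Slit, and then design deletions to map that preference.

Hold off on the deletions until you have an input containing the C-terminal fragment. Its binding has not yet been tested, and its absence does not tell you how much Slit is cleaved.

Start by scanning the input at about 80 and 40 kDa. Depending on the lab, the fragment is either plain at the larger size without collagenase or seldom seen until digestion exposes the smaller one. The cause is unresolved, so establish which, if either, applies to you. Also blot for the roughly 150 kDa N-terminal product as evidence of cutting.

If both positions are empty, examine a hot SDS extract of the clearing pellet and the medium from gently dissociated embryos. Treat the washed cells with about 0.9 mg/mL type VII collagenase for 20 minutes at room temperature, then compare supernatant and pellet with mock-treated cells. Enzyme-dependent recovery suggests matrix retention, unless digesting soluble intact Slit gives the same band.

Repeat the pull-down once you have soluble, undenatured fragment. Interpret a negative cautiously even then, since digestion might change binding.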